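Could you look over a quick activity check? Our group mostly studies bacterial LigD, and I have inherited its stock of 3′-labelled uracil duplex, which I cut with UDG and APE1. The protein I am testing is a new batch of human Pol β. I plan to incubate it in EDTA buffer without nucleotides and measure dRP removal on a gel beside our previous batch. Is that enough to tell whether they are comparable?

The natural first choice is the ordinary assay without metal or nucleotide, and here it is right. That setup misleads with *B. subtilis* LigD, which apparently has to fill the one-nucleotide gap before releasing dRP. Your protein is Pol β, whose lyase acts directly on gapped DNA, so go ahead with your substrate and buffer.

1. Cut one pool of DNA shortly before use and divide it among all the reactions.
2. Make matching dilution series of the two batches, and incubate them for the same time at the same temperature.
3. Carry a tube without Pol β through every step, because dRP is also lost spontaneously.
4. Stabilise the remaining substrate with 100 mM fresh NaBH₄ on ice, and separate it on a 20% urea gel.
5. Divide the 5′-phosphate signal by the combined 5′-phosphate and dRP signals, and correct for the blank.

Compare the batches at dilutions that leave plenty of substrate, since complete conversion would hide a difference. If the curves agree within replicate scatter, you can use the new batch.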